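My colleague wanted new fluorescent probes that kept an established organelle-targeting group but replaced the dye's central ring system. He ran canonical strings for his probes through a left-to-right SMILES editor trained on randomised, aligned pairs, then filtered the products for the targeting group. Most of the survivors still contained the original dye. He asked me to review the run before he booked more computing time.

Before sampling more, rewrite each probe with the targeting group first. This kind of editor seems to preserve a string's opening and change its later parts, and canonical ordering takes no account of what should survive. Shuffle the atom numbering, write non-canonical SMILES, and check the output atom order to pick a string that completes the targeting group before entering the dye. The effect has had little testing, so run a few probes both ways at equal budgets and check that more products combine the intact group with a new ring system.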